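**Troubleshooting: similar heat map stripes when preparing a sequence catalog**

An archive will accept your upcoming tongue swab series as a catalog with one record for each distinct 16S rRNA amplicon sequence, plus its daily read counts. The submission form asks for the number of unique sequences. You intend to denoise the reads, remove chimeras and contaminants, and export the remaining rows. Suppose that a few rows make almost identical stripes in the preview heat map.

These stripes need no correction. They matter when rows are being translated into organisms. Copies within one genome vary together, but so do some human tongue variants from different families, and telling those cases apart takes a search of whole genomes.

This archive counts sequences. Two different sequences earn two records whether one bacterium or two supplied them, so their origin cannot change your answer. Export every cleaned row with its counts, enter the number of rows as the number of unique sequences, and submit the catalog.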